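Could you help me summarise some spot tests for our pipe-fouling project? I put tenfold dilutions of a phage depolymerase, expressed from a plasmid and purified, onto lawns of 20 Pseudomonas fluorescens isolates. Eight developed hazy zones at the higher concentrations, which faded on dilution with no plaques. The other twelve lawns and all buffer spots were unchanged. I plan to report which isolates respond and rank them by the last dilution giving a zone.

Your plan is sound. Haze without plaques needs a broth amplification test when the drop contains infectious phage, which might be multiplying without spreading visibly through agar. You applied a purified protein. It cannot replicate, so plaques are not expected and there is no titre rise to look for.

Report activity on eight isolates and none detected on twelve at the highest concentration tested. Convert each endpoint to a protein concentration, confirm it on independent lawns and rank the isolates, remembering that tenfold steps resolve only large differences.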